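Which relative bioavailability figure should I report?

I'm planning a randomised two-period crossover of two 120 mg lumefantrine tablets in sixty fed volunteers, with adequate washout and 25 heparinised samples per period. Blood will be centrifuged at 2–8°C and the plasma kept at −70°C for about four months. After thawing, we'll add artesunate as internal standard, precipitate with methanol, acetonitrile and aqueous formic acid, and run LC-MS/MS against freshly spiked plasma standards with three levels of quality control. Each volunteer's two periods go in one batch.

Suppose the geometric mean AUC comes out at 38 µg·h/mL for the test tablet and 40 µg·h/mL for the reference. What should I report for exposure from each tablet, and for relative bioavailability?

Let's imagine our answer turned out wrong although every quality control passed. We would look for something that distinguishes volunteers' samples from spiked plasma, and the first candidate is how the internal standard behaves in them. Artesunate is chemically unlike lumefantrine, so it may not track recovery or ion suppression in fatty, post-meal plasma. It can also be degraded by esterases, which heparin doesn't inhibit, or by haem in haemolysed samples. Losing it would inflate our calculated concentrations.

How much would that matter? We add artesunate after thawing, so prompt, cold precipitation leaves little time for loss. To shift the ratio by even 5%, we would need about that much bias between tablets, sustained across sixty people. Each person receives both tablets under the same feeding conditions, with both periods in one batch, so shared bias largely cancels. Absolute AUCs lack that protection, but comparing artesunate peak areas in samples and standards would reveal a substantial discrepancy.

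Fresh standards also can't reveal losses during storage. However, lumefantrine keeps well in plasma at −70°C, making appreciable loss over four months unlikely, and both tablets' samples would age similarly.

So we report geometric mean AUCs of 38 µg·h/mL for the test and 40 µg·h/mL for the reference, stating the AUC interval. With equal doses, relative bioavailability is 38/40, or 95%. We add the 90% confidence interval from the log-transformed crossover analysis, which would need to lie within 80–125% to support bioequivalence on AUC.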